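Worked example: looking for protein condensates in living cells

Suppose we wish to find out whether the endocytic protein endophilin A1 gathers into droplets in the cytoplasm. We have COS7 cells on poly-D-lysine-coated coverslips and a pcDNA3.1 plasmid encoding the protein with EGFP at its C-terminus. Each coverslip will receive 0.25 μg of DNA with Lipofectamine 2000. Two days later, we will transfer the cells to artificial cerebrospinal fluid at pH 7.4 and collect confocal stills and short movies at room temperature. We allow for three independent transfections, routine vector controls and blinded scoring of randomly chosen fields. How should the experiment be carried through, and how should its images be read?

Proceed as planned, imaging EGFP-only controls at identical settings and comparing cells of similar brightness. For each transfection, score the fraction of cells with droplets. Round bodies that fuse, round up again and recover after photobleaching support liquid condensation. Static specks could be aggregates or endocytic sites, while diffuse fluorescence means no detectable condensation at that expression level.

Fusion and recovery matter because they reveal flow and molecular exchange. Could EGFP's self-binding create the droplets? Its dissociation constant is roughly 100 μM, above usual expression levels, and it forms only pairs. It might nudge the threshold, but droplets in moderately expressing cells, with equally bright controls remaining diffuse, can reasonably be attributed to endophilin.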